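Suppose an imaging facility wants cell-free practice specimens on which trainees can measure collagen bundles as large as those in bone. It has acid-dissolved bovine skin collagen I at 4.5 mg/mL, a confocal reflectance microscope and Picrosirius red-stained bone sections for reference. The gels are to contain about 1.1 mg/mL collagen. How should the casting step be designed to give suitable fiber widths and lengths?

The ridges in a reflectance image are fibers that assembled as the collagen gelled, so their dimensions depend on the conditions during assembly. Dilute collagen that is simply neutralized and warmed forms a fine mesh. With Sigma rat-tail collagen, 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy can produce long, thick bundles instead. Bovine collagen may respond differently, so that observation supplies only a starting condition.

To turn occupancy into a weighable amount, treat each coil as a sphere of hydrodynamic radius r and volume (4/3)πr³. A mass concentration c contains cN/M coils per unit volume, where N is Avogadro's number and M is molar mass. Multiplying gives the occupancy:

φ = (cN/M)(4/3)πr³, so c = 3φM/(4πr³N).

With φ = 1, M = 8,000 g/mol and r = 2.5 × 10⁻⁷ cm, c is about 0.2 g/mL. Mixing equal volumes therefore requires a 400 mg/mL stock. Because the assumed radius is cubed, a 10% error shifts the answer by roughly 30%, which is why the concentration needs bracketing.

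The formula does not predict fiber size. In the rat-tail system, larger PEG gives smaller fibers at the same φ, for reasons that remain unsettled, so begin with 8 kDa.

1. Prepare stocks of 0, 200 and 400 mg/mL in PBS, for final occupancies of 0%, 50% and 100%.
2. Bring the collagen to 2.25 mg/mL with 2× MEM and to pH 7.5 with NaOH.
3. Combine equal volumes of collagen and stock in triplicate, alongside any current recipe.
4. Hold at 37 °C for 1 hour and rinse twice in PBS.
5. Image identically, and apply one ridge-detection analysis to both gels and bone.

Adopt PEG if the bundles are evenly distributed and closer to bone dimensions. If clumps or a finer mesh appear, adjust its concentration or change methods.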